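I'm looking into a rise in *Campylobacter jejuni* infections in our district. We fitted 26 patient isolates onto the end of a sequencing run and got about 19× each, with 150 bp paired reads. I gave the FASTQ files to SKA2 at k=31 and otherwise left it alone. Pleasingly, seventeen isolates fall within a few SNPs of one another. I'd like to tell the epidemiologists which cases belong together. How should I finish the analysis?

Treat those distances as probable underestimates for now. By default, SKA2 keeps only k-mers observed at least five times. Your 19× provides at most 19 × 120/150, or about 15×, in k-mer coverage, and quality filtering reduces it further. Because each site must survive in both isolates, you could be missing half or more of the differences.

1. Run `ska cov` at k=31, including your weakest libraries.
2. Examine the fit and find the dip between the error peak and the real peak. At low depth, this retains more variants than the suggested cutoff.
3. Repeat `ska build` from the FASTQ files with that `--min-count`, probably 3.
4. Check `ska nk` totals against a genome of roughly 1.7 million bases. Too few suggests dropout, and too many suggests errors or contamination.
5. Recompute distances, inspect each pair's missing sites, and try neighbouring thresholds.

If membership of the cluster keeps changing, sequence deeper or check by read mapping. Otherwise, send the revised grouping with its depth and threshold, noting that around one SNP in ten may still be absent.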